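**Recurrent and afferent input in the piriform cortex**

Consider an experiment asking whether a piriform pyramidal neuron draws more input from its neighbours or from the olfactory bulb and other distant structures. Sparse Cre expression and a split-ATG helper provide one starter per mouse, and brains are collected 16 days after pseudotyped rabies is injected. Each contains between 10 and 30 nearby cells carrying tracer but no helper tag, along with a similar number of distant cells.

Tracer-positive, tag-negative cells appear around an injection even without Cre, whereas distant regions stay clean. Slight TVA leak, which split-ATG designs do not abolish, can label as many neighbours as one starter does, so raw counts exaggerate recurrent input.

The experimenter therefore counts local cells, B, in several identically treated no-Cre mice, also collected at 16 days, and checks that distant structures are unlabelled. For local counts L and distant counts D, the corrected ratio is (mean L − mean B)/mean D. A conclusion should also withstand recalculating each brain as (L − highest B)/D.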